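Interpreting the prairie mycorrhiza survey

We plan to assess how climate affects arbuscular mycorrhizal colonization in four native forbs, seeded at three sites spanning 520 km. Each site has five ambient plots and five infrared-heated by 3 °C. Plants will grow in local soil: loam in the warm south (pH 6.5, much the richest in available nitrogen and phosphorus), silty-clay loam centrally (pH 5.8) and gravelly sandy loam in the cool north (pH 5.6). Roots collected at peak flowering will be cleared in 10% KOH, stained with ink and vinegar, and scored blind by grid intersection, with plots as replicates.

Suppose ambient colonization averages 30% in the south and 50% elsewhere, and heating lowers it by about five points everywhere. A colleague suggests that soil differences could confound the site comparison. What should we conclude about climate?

The warmest site is also much the richest in phosphorus and nitrogen. Well-supplied plants generally invest less in mycorrhizal fungi, so fertility should lower southern colonization, just as warmth would, and it could plausibly account for the whole 20-point gap. Texture and pH also vary with latitude. With one soil per site, adding plots or soil covariates cannot cleanly separate these influences. The colleague is right, and the site difference cannot be attributed to climate.

The heating comparison stands, because heated and ambient plots share a soil within each site. Provided the decline is clear against variation among plots, we can conclude that 3 °C of heating lowers colonization by about five points across three contrasting soils. That includes any effect of the drying that heaters cause.

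We should report this as our climate result and describe the southern deficit as a site difference of unresolved cause. To apportion it, we would need to grow the forbs in all three soils, or a common soil and inoculum, at every site.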